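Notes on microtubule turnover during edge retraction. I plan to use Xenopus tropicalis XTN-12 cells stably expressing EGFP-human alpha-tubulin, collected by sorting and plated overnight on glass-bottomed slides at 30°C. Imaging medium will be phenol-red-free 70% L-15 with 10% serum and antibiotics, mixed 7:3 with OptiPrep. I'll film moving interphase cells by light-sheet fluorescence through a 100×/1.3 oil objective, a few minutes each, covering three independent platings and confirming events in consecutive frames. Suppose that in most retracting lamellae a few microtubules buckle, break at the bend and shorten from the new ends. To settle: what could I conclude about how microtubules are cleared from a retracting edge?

A light sheet excites only a thin slice, so a few minutes of EGFP imaging at ordinary power delivers a modest dose. Could the light still be snapping microtubules? Photodamage should also cut straight ones across the illuminated area and worsen with exposure. A few breaks, located at bends and following buckling, fit mechanical failure much better.

I could therefore conclude that buckling, breakage and depolymerization from the new ends form one route for clearing microtubules from a retracting edge, probably driven by compression as the lamella withdraws. Since only a few break per lamella, this route may work alongside ordinary plus-end shortening and rearward transport.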